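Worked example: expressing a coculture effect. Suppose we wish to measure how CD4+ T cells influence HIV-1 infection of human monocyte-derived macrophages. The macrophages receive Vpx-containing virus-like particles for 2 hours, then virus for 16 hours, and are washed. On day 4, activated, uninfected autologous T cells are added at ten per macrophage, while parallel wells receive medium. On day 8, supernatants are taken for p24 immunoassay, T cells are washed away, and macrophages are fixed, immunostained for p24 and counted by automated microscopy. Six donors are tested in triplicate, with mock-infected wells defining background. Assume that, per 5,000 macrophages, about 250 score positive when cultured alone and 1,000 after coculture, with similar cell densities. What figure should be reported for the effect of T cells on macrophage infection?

I get 250 of 5,000, or 5%, alone and 20% after coculture. Before calling that infection, I want to consider what each step does to the count.

The Vpx particles carry capsid, but it is SIV capsid, added eight days earlier and equally to both arms. The inoculum is likewise shared and washed out, so neither readily explains the difference. The final wash could strip macrophages or leave T cells behind. However, enriching positives fourfold would require losing about three quarters of the macrophages, which the similar densities argue against, and small, round T cells can be excluded by size.

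The T cells matter more, because they will become infected and supply p24 themselves. Could macrophages simply be capturing their virus or eating them? To erase the effect, that would have to account for nearly all 750 extra positives. With 50,000 T cells present, there is enough material, and mock wells cannot reveal this. Still, engulfed protein is progressively degraded, and contact with infected T cells is a particularly efficient way to infect macrophages. Vpx also removes the SAMHD1 barrier to reverse transcription, and four days allows time for transfer and new Gag synthesis. I therefore expect a real increase in infection, with some contribution from uptake. If a third of the extra positives were passive, for example, the productive increase would still be threefold.

I would report a fourfold increase in p24-positive macrophages, from 5% to 20%, or 15 percentage points, calculated within each donor after background correction. I would keep supernatant p24 separate because both cell types contribute to it. Enhanced infection is the likeliest reading, although claiming exactly fourfold more productive infection would need evidence of viral expression in the macrophages themselves, such as nascent viral RNA in their nuclei.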